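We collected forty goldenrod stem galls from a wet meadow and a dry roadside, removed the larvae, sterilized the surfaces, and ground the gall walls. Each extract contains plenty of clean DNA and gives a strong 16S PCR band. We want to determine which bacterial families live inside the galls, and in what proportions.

A family table made by sequencing those products immediately could rest on very few bacterial reads and miss many residents.

Chloroplasts and mitochondria descend from bacteria, so their rRNA genes amplify too. If PCR yields B bacterial, C chloroplast and M mitochondrial molecules, the useful fraction is f = B/(B + C + M). Ground galls are mostly plant, so we must shrink C and M.

1. Reduce C with the V5–V7 primers 799F/1193R, and reduce M by excising the bacterial band, leaving the longer mitochondrial product behind.

2. Above all, sequence a pilot and measure f. Experience varies between labs: host reads may nearly vanish or remain above 90%. Gels cannot settle this, because chloroplast and bacterial products run together. If host reads are scarce, go to step 7.

3. Otherwise, align goldenrod's small-subunit rRNA genes from the offending organelles with the primers and diverse bacteria. Design blocking oligos that match the host exactly and bacteria poorly, melt above the primers, and carry a 3′ C3 spacer to prevent extension. They can sit mid-amplicon.

4. Add them to the first PCR, before host copies accumulate. Use 0.2 µM of each primer and about 25 ng DNA in a 25 µL high-fidelity reaction. Start with a five- to tenfold blocker excess, tuning it together with annealing temperature.

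5. Bead-clean, size-select and index.

6. Sequence about three extracts with and without blockers, plus a blank. Suppressing both organelles can lift f about twentyfold, though most reads will probably remain host. Evidence on bias is thin, so compare pairs at equal depth with weighted UniFrac and PERMANOVA, and look for lost taxa.

7. Since N reads yield Nf bacterial reads, budget at least D/f filtered reads, where D is the rarefaction plateau and f is your lowest value. If D = 10,000 and f = 0.2, that means 50,000 per gall.

Keep one protocol for both sites, because primer choice strongly shapes composition.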